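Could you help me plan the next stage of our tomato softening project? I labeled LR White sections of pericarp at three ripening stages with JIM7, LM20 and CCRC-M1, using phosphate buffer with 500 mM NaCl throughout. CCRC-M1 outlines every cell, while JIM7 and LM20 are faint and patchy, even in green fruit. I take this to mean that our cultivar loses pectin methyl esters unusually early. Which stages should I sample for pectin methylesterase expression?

Choosing stages from these images could send you after an early loss of esters that never happened. JIM and LM antibodies may label poorly at 500 mM NaCl even while CCRC antibodies perform well. Settle that before extracting RNA.

1. Prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Use it for all JIM7 and LM20 washes and for the anti-rat secondary, and preferably for blocking and primaries. Leave CCRC-M1 in its present buffer on its own slides.
2. Run replicate neighboring sections at 500 mM, changing nothing else, including exposure. Put known positive tissue and no-primary controls in both conditions. The advice stems from one group's Arabidopsis work, so it needs confirming in tomato.
3. If lower salt restores specific labeling, redo all three stages that way, then sample around any decline that remains.
4. If the positive tissue fails in both conditions, examine your secondary and primaries.

Should green fruit stay faint at 100 mM while the control shines, accessible epitopes really are scarce. Early de-esterification is then worth pursuing, although masking remains possible.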